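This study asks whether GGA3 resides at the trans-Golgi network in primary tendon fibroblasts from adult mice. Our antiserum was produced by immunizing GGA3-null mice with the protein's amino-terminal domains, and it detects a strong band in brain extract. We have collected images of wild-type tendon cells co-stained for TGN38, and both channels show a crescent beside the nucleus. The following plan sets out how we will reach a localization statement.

Before scoring overlap, we will blot these tendon cells for GGA1, GGA2 and GGA3 beside brain extract and purified standards. Expression in brain does not establish expression in tendon, and knockout hosts can make antibodies against paralogs they retain. If GGA3 is scarce, GGA1 could supply the entire crescent.

We will then stain wild-type, GGA3-null and paralog-depleted cells identically, assigning to GGA3 only signal that disappears with it. If GGA3 is undetectable, we will switch to cells expressing it and report only that the serum labels the tendon cells' trans-Golgi network.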